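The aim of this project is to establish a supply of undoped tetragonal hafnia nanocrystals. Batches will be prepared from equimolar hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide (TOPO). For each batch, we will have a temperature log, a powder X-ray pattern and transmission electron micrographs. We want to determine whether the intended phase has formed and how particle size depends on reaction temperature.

Batches will be classified first by the solvent temperature at the moment the precursors entered. Final temperature alone is inadequate, because a mixture ramped gradually to 340 °C forms monoclinic rods, whereas addition at 340 °C forms tetragonal dots. Nucleation during the ramp is the presumed cause, although this is inferred.

All production batches will therefore start with 10 g of degassed TOPO heated alone under argon to 340 or 390 °C. A dry premix containing 2 mmol of each precursor will be added in a single portion, with strong stirring and argon counterflow, behind a shield in the hood. We will begin with a two-hour hold, refine it using aliquots, and wash with acetone at about 80 °C.

Phase will be assigned by diffraction, acknowledging that tetragonal and cubic hafnia are difficult to separate at this size. A few hundred particles per batch will be measured at low electron dose. We expect aspect ratios near 1.3 at both temperatures, with slightly smaller particles at 390 °C. Ratios of 2 or above will prompt a review of the addition temperature.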